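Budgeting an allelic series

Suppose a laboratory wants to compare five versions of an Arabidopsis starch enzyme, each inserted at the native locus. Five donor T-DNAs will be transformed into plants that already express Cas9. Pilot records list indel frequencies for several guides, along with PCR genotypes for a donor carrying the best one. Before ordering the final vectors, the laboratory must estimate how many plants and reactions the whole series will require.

The budget depends on the precise knock-in rate, p, and vector design can change that rate severalfold. Calculate p as the fraction of transformants in which primers outside both arms amplify the correct full-length allele. Junction PCR also counts imperfect events and predicts usable yield poorly.

If p is a few percent, give every vector one cassette of the pilot guide. Adding copies or other guides looks like a cheap way to shrink the screen, but cutting may not rise, and precise events can become much rarer while junction positives remain plentiful. Reserve extra cassettes for poor targeting or guides that cannot be tested. At a poor locus, also try the second-ranked guide alone.

Allow about 3/p transformants per variant for a 95% chance of recovering that variant at least once. At 2.5%, this means 120 each, or 600 for the series. A fivefold drop would raise the total to 3,000.

This working rule rests on few loci, and findings differ among laboratories. Verify the rate with the first variant, running any multiple-cassette alternative beside it, before funding the rest.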